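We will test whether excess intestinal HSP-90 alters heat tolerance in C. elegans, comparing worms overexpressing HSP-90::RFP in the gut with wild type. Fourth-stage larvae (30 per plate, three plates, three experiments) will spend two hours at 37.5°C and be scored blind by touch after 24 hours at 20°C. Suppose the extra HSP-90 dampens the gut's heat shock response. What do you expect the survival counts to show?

The natural expectation is that fewer of the overexpressing worms will survive. Although HSP-90 is itself a chaperone, it also restrains HSF-1, the transcription factor that induces HSP-70 and the small heat shock proteins. Two hours at 37.5°C is a severe challenge, and recovery depends partly on those proteins dealing with the damage. The intestine is a large, vital tissue and a major site of this response, so dampening it there should cost the whole animal. Extra HSP-90 is unlikely to compensate, because it mainly assists a particular set of client proteins and does not replace the induced chaperones.

One might wonder whether the RFP tag could lower survival by itself, since the wild-type worms do not carry it. To do so appreciably, it would have to accumulate or aggregate enough to burden the gut's protein-folding machinery. Fluorescent proteins are stable and generally well tolerated in the worm intestine, and these are young larvae, with no sign of sickness or aggregation described. Any small burden would also push survival in the direction already expected. To overturn the prediction, RFP would have to protect against heat strongly enough to offset a weakened stress response, and there is no good reason to expect that. The tag therefore gives no grounds for changing the forecast.

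The design is suited to seeing a substantial difference. It provides 270 stage-matched worms per strain, scoring is blind, and the 24-hour recovery allows temporarily stunned animals to be distinguished from dead ones. Absolute survival will vary between runs, because small temperature differences matter at this level of heat, so the strains should be compared within each experiment.

The size of the gap cannot be predicted from the information given, but the straightforward expectation holds: the intestinal HSP-90::RFP plates should have fewer touch-responsive survivors than the wild-type plates.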